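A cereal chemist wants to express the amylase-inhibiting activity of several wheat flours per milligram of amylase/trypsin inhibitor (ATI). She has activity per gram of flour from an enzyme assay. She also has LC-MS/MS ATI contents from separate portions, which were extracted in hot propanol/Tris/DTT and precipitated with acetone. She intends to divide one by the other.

Dividing immediately would probably overstate potency. Each inhibitor's content c is measured with recovery r, so the quotient is inflated by Σc/Σ(rc). Bulk yield barely constrains r, because ATIs are only a few percent of protein. Relative to mild bicarbonate, her workflow tends to lower r for 0.19, 0.53 and WASI while leaving CM types similar.

The denominator should therefore come from extracting 50 mg flour twice, unheated, for 30 minutes in 0.5 mL of 50 mM ammonium bicarbonate, pH 7.8. Laboratories' findings vary, so she should verify each inhibitor with replicates of both extractions.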